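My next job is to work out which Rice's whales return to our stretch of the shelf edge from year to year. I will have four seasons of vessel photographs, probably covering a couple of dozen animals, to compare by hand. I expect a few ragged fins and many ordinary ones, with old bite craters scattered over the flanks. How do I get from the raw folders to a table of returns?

Above all, I need to save every frame in which I can read a mark, regardless of angle or range. Healed cookiecutter craters can stand out obliquely. If I took only side-on views, I could miss an ordinary-finned whale's second visit and mistake a regular for a one-time visitor.

I'll give each image a quality grade from focus and contrast, and put angle and fin visibility into a separate fin grade. Neither tells me whether a crater is legible, so I must look before dropping a frame. Pictures with no usable detail can go.

Then I'll assemble each animal's best left and right views at several angles and compare across seasons. A return counts only if a second examiner agrees with me and one feature is conspicuous. For an ordinary fin, I also need multiple body marks.

Some sightings will stay anonymous, so a blank cell will mean only that I didn't identify that whale that year. I'll build the table from confirmed matches, starting with the unscreened folders.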